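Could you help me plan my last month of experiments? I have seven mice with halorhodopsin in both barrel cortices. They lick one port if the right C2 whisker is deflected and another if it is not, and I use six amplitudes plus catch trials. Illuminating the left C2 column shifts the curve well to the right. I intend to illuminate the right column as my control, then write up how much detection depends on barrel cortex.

A quick left-versus-right figure would probably overstate that dependence. Silencing left cortex can bias your mice toward "no", while silencing right cortex can bias them toward "yes", widening the gap from both ends.

Spend the month interleaving left, right, both-column and laser-off trials at every amplitude, with equal light per column. Check whether catch-trial "yes" rates fall with left silencing, rise with right, and return to baseline with both. Other labs' findings are mixed, so this check matters. If the bias cancels, report the bilateral loss of psychometric slope against laser-off, which may be small.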